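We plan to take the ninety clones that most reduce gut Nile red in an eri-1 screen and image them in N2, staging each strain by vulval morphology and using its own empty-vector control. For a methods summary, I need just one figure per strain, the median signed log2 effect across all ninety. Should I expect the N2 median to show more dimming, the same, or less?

Most people would worry about the strains developing at different rates, but staging by morphology covers that.

A subtler issue is that you are leaving a sensitised background with a signal that can move both ways. Changing the depth or tissue reach of silencing may change an effect's sign, and in this assay a few hits do reverse, sometimes strongly. Some of your ninety may well brighten N2.

To mislead you, though, they would have to bear on a claim about individual genes, or on a summary sensitive to extreme values. A median treats a clone that brightens threefold just like one that loses its effect, since both simply lie above the middle value. Weaker knockdown and the selection of extreme hits already push that way. Expect less dimming in N2, and calculate the median as planned.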